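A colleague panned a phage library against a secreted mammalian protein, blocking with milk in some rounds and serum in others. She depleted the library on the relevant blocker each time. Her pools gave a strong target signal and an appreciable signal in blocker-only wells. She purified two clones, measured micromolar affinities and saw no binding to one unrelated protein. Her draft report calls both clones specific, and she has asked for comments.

The data argue against general stickiness, but they do not yet establish selectivity. The main gap is whether milk or serum contains a relative of the target. Clones that bind such a relative can persist despite depletion, sometimes with no preference for the target at all, and they can still pass an unrelated control. There are too few observations to say how common this is, so she should check her own clones as follows.

1. She should list the proteins in both blockers and search for relatives by fold as well as sequence. A sequence search alone can overlook a distant homologue.
2. She should compare target and blocker-only phage ELISA signals for every round. Her background could reflect cross-reactive clones, which makes the next step more pressing.
3. She should test any blocker homologue first, in purified form, and record its state, including any bound metal. If neither blocker contains one, relatives in the intended samples take priority.
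4. She should include an unrelated protein that was present during selection and, space permitting, one that matches the target's charge.
5. She should titrate homologue and target alike, from about 0.08 to 10 µM in twofold steps, adding lower concentrations if responses saturate. The highest concentration suffices for unrelated controls.
6. She should test the unselected parent scaffold on the whole panel.
7. She should report Kd(homologue)/Kd(target) for each clone with orientation and fitting model held constant. Estimates beyond the tested range are approximate, and values from oligomeric binders on dense surfaces may shift when the assay is reversed.

A ratio close to one would rule out the word "specific". Homologue binding with negative scaffold and unrelated controls would suggest a shared epitope. If the clones discriminate too poorly for her purpose, she could change blocker, counter-select with the purified homologue and repeat the panel.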